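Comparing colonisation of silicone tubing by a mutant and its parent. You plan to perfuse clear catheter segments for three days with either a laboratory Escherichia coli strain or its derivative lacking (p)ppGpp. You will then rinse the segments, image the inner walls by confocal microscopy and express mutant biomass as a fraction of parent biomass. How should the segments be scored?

Possible problem: The rinse may affect the answer. In plastic flow cells flushed at three days, such mutants of some E. coli strains leave only residual aggregates, often with dead or filamentous cells. Silicone needs its own check, because counting loose cells would understate the defect and stripping fragile biofilm would overstate it.

Check: Confirm that the mutant grows in liquid medium and that complementation restores colonisation. Keep the segments filled and connected, and stain with SYTO 9 and propidium iodide (1:5). Dead cells can still be attached.

At the growth flow, record a brief time-lapse and a z-stack at marked positions for both strains. Flush both identically, well above that flow but without damaging the parent's structures, and note the ml/h and duration. Reimage the same positions and compare the mutant-to-parent biomass ratios.

Action: Describe drifting cells as unattached and stationary clumps that disappear as easily dislodged. Reserve "partial colonisation" for material that stays put. If the ratio hardly moves, omit the flush from later runs. If it drops, report both ratios.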